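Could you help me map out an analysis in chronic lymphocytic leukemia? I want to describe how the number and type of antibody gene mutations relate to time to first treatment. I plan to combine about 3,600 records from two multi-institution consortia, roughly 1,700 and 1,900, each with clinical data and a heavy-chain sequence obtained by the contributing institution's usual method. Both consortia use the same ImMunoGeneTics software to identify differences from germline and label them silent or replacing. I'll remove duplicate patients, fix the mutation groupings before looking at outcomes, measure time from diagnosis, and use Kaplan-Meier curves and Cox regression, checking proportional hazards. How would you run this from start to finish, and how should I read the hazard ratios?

Consider what the leukemic cell brings to the sequencer. Its heavy-chain mutations were largely fixed before the clone expanded. Hours in a tube or years in a freezer may alter its expression or viability, but the dominant sequence stays essentially the same, so sampling delays matter little.

Laboratories could still read that molecule differently. Framework primers hide the start of the V region that leader primers capture, perhaps missing a few mutations in a heavily mutated gene. To distort your result, such differences would need to reclassify many patients and track outcome. More likely they shift a few borderline cases, while shared software keeps the labels consistent. Pooling is reasonable.

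I would deduplicate, retain productive rearrangements, set a rule for multiple rearrangements, and rerun everything through one germline release. Exclude primer-derived bases, express burden per base read, and fix your groupings, including how to handle zero denominators. Measure from diagnosis to first treatment, censoring at last follow-up or untreated death, and add cumulative incidence curves if such deaths are common. Plot Kaplan-Meier curves, then fit Cox models stratified by consortium, adjusting for age, sex and stage. Enter total burden alongside mutation type to see whether type adds information. Check Schoenfeld residuals and compare the consortia's estimates.

A hazard ratio of 2 means twice the rate of starting treatment among patients still alive and untreated, relative to the reference group. It is a prognostic association and need not mean half the waiting time, so report medians too. Expect more heavily mutated clones to need treatment later.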